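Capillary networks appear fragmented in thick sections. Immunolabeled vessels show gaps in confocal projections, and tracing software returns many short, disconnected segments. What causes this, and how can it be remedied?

The likeliest cause is weak or uneven labeling, which thresholding then breaks into pieces. Inspect the raw stack in side view to see where the gaps fall.

- If both surfaces are bright and the middle is dim, antibody penetration is poor. Stain free-floating with 0.3 to 0.5% Triton, allow two to three days in primary and overnight in secondary, and avoid overfixation.
- If signal fades steadily with depth, light is scattering. Clear the tissue, match the objective to the mounting medium, and increase laser power with depth.
- If gaps occur at every depth, the marker may be patchy. Combine CD31 with podocalyxin in one channel.
- If vessels look continuous but the mask is broken, fix the segmentation. Apply light smoothing, a tubeness filter and hysteresis thresholding, then close small gaps before skeletonizing in 3D.
- If vessels jump between planes, reduce the z-step to 1 µm or less.

Vessels also end naturally at the cut faces, so exclude those endpoints and use sections of at least 100 µm for connectivity. Check your settings against a small hand-traced volume, since aggressive gap closing invents connections.

Should gaps persist, add collagen IV. Sleeves lacking any endothelial marker suggest real regression, particularly if controls stained alongside are continuous.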